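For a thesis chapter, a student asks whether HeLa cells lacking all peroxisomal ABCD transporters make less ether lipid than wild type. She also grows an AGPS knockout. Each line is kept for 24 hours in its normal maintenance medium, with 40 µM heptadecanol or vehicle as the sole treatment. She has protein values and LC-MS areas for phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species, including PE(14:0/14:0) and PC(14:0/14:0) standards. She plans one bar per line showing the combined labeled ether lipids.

**1. Can one combined value answer her question?**

Yes, it can. Combining classes causes trouble under palmitate supplementation, when wild-type ether PC labeling declines and a beta-oxidation mutant can regain ether PE alone. A total then mutes the recovery and shifts the reference. Her only treatment is the labeling alcohol. With no fatty acid added, both classes reveal impaired synthesis, and her planned chart is a reasonable summary.

**2. How does she get from peak areas to bars?**

She first selects the main ether products, O-37:4, O-37:5, O-39:6 and O-39:7, making sure that those she uses give strong peaks and build up over labeling time in wild type. She leaves out odd-chain diacyl species, since their formation does not require peroxisomes.

Next, she divides each area by the area of the standard with the same head group, multiplies by the amount of that standard, and divides by the sample's protein in milligrams. From each result she subtracts the value for the same species in vehicle-treated cells of the same line.

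Finally, she adds these differences within each replicate and plots the mean with the individual points. The units are arbitrary because instrument response differs among lipids.

**3. How should she check and interpret a lower bar in the transporter mutant?**

The AGPS knockout should lie near zero, confirming that the signal depends on the ether lipid pathway. If it does, a reproducibly lower mutant value means reduced net incorporation of heptadecanol, and she can report a synthesis defect. She cannot draw conclusions about fatty alcohol supply, because she provided the alcohol.

To locate the defect, she could replace heptadecanol with 20 µM batyl alcohol and measure PE(O-40:7) and PC(O-40:6). Normal incorporation would indicate that the later steps in the endoplasmic reticulum work, pointing to the earlier, peroxisomal part of the pathway.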